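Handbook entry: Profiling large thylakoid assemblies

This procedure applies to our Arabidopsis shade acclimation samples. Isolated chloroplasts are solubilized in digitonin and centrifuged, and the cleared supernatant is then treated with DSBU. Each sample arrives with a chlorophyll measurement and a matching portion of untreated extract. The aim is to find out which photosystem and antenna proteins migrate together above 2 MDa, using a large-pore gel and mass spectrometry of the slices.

1. Confirm the order of treatments on the sample sheet. When intact chloroplasts are cross-linked first, digitonin extracts them poorly and 1% SDS is needed. Here DSBU meets complexes that are already in solution, so it cannot have hindered their release.
2. Keep the samples in digitonin. A mild detergent preserves fragile associations, including those that received no cross-link, and SDS would break these needlessly.
3. Run the usual large-pore blue native gel with Coomassie in the cathode buffer. Digitonin is uncharged, so the dye provides the charge for migration.
4. Load equal chlorophyll equivalents of treated and untreated extract side by side. This reveals whether DSBU has shifted or stabilized any assemblies.
5. Slice both lanes identically and plot each protein's iBAQ intensity along the gel. Known subunits should peak together, which checks the separation before you interpret unfamiliar proteins.
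6. Look for interprotein cross-links to support proposed partners, because unrelated complexes can share a slice. A missing link does not rule out an interaction.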